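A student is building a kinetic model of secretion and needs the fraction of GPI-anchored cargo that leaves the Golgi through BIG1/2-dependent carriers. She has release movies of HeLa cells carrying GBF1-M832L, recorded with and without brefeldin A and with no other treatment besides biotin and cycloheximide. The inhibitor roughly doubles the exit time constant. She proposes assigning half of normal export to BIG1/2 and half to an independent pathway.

Question 1. Do the curves justify her split?

No. Her calculation assumes that the remaining export runs equally fast in healthy cells. When sorting fails, however, microtubule-dependent tubules can drain the Golgi of apparently unsorted cargo. The residual rate may reflect a route that the perturbation itself promotes, so the decay understates the defect.

Question 2. What should she measure before modeling?

Above all, she should compare control and inhibited cells both with and without 10 µM nocodazole, maintained from four hours before release. She must confirm that stacks scatter and controls still export. She should add 10 µM brefeldin A at release or five minutes later, keeping cycloheximide and the GBF1 mutation, which prevents Golgi collapse. One arm should have brefeldin A washed out after 60 minutes to test recovery.

She should image for two hours, mask all stacks with a Golgi marker, and measure arrival separately, because slow arrival mimics slow exit. Each decline is fitted from its peak, or its post-washout peak, to F(t) = A·exp(−t/τ) + C. Flat curves are reported as the fraction retained. Across independent experiments, a larger τ(inhibited)/τ(control) in nocodazole, or an outright block, suggests a bypass.

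With microtubules intact, she should look for excess tubules and co-release VSVG to see whether normally separate cargoes share them. Evidence for such mixing is thin, so her own images matter. Rab11 and high-resolution imaging will distinguish retention in the trans-Golgi network from retention in attached endosomes. Knockdown should corroborate the drug, although she should expect only a delay.

Question 3. If nocodazole reveals a complete block, should the model assign all export to BIG1/2?

No. That would establish a requirement in microtubule-independent export under nonphysiological conditions. She should leave the normal fraction undetermined and allow a separate bypass rate in inhibited cells.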